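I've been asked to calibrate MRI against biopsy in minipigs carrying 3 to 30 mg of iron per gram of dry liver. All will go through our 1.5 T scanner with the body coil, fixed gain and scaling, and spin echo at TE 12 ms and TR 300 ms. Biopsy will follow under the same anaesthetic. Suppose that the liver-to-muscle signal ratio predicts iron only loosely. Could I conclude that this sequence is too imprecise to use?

Iron changing between scan and biopsy is the obvious worry, but one anaesthetic leaves no time for that. What bothers me more is that I'd be judging one measurement through its quotient with another. A reference helps only insofar as it shares the error I want removed, and anything it does on its own gets written into the answer.

I remember this from transfected cells. Supplying extra threonine transfer RNA can raise the fluorescent protein meant as a steady control, possibly because the RNA reads more codons than expected, and dividing by that control hides the target gene's response.

My control is muscle, and I expect scatter from it rather than a steady rise. With the scanner settings fixed, it has little to cancel. At short TR it also costs precision, possibly because its long T1 leaves a weak, variable signal. I could end up rejecting a good sequence for noise that I had introduced myself.

So a loose fit wouldn't justify that conclusion. At this TR and below about 34 mg/g, plain liver signal calibrates better than the ratio, though the evidence is too thin to say by how much. I'll take the mean, S, of a vessel-free 10 × 10 mm region on a central slice and fit ln(biopsy iron) = a + b × S. I'll track drift with a phantom, compare both measures by leaving out whole animals, and keep muscle only if it lowers the prediction error.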